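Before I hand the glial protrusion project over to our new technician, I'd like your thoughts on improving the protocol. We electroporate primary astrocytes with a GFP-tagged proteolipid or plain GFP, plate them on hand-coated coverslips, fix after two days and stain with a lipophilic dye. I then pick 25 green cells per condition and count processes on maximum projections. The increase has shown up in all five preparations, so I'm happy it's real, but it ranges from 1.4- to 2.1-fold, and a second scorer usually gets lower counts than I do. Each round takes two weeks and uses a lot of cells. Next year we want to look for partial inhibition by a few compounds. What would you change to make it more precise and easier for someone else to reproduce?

I'd fix cell selection and scoring first, since the scorers disagree and you can work on that with existing images.

1. Define a process in writing, for example at least 2 µm long with a visible base, and settle how branches count. Score 20 cells together, then check agreement on a fresh set. Consult the stacks, as projections hide overlaps.
2. Code the coverslips and image every isolated green cell within a set brightness range at predetermined positions, with fixed settings.
3. Use membrane-targeted GFP as the control, checking that it doesn't induce processes, and count both groups in the GFP channel. Dyes such as DiI can fill thin, protein-induced tubules poorly, shrinking the apparent effect. Yours may be fine, so keep it for counting if both channels agree in the same proteolipid cells.
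4. Standardise culture age, DNA amount, plating density and coating, using one batch of coverslips or precoated glass. Fix with warm 4% formaldehyde. Even this can remove fine processes, so compare GFP counts before and after fixation once in both groups, and image live if they fall.
5. Treat each preparation as one replicate. Compare variation within and between your five: if between dominates, add preparations rather than cells.
6. Save cells by splitting one electroporation per construct across glass-bottomed 96-well plates, and test whether frozen early-passage stocks respond equally well.

For the compounds, include vehicle and both constructs on every plate, run several doses and monitor toxicity. Half inhibition of a 1.4-fold effect leaves only 1.2-fold, so calculate the replicates needed beforehand. Before handing over, run one preparation side by side with the technician.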